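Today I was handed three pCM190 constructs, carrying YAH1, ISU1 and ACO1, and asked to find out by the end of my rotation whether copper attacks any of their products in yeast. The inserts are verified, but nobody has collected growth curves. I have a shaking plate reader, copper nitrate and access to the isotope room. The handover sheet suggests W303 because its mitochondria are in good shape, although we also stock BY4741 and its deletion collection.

The strain matters more than anything else here. Healthy mitochondria may have enough reserve that extra protein changes nothing, and W303 could leave me with three misleading negatives. I will use BY4741, which is defective in the respiratory regulator Hap1. Extra ferredoxin, the YAH1 product, can roughly halve its doubling time in copper, whereas functional Hap1 hides the benefit.

The deletion collection stays in the freezer. Losing methionine sulfoxide reductases removes that protection, and losing SOD2 turns it into harm.

1. I will grow transformants, including empty vector, in yeast nitrogen base with 2% glucose and supplements, without doxycycline. Cluster assembly is essential on glucose, so respiratory medium is unnecessary.
2. I will titrate copper nitrate on the control, starting around 0.6–1.1 mM, until growth is clearly slow but continues.
3. I will dilute exponential cultures to OD600 0.1 and follow them at 30°C, with and without copper, in at least three independent runs.
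4. I will calculate ln(2)/doubling time, take the gain over empty vector, and also divide that gain by fold overexpression from qRT-PCR. One promoter does not guarantee equal expression.
5. I will retest hits with HAP1 restored, keeping them even if protection vanishes. The host effect is known only for ferredoxin with copper, and its cause is unproven.
6. For hits and important negatives, I will try weakened alleles at a dose that hardly affects wild type. This can work even in W303.
7. I will load cells with iron-55, wash away the label, incubate with or without copper, and count label in each immunoprecipitated protein, checking recovery. A neighbor such as Isu1 can help growth without losing iron to copper.
8. Finally, I will check whether the extra protein restores Rli1-dependent export of ribosomal subunits, linking the damage to something essential.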